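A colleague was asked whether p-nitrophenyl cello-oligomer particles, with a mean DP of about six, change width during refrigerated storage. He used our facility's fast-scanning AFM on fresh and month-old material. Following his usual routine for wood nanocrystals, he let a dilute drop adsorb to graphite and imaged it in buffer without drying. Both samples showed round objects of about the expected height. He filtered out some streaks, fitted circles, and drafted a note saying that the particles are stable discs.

The note should wait until the work has been repeated on mica. Graphite is reasonable for wood nanocrystals, but these oligomers take on a soft, round appearance on it whatever the scanner, and the streaks are a sign that the tip was not following them. Mica shows rigid sheets. Because thickness is around 4 nm in both cases, the expected height gave false reassurance. Similar circles in the two samples establish neither a disc shape nor stability.

He should also change the deposition. His dilute, never-dried routine has not been validated for this material on mica, whereas the following preparation is known to work.

1. Bring the fresh and stored samples to about 4 mg/mL in water.
2. Apply 60 µL of each to about 1 cm² of newly cleaved, unmodified mica, and air-dry for 16 hours at room temperature.
3. Rinse in deionised water, and gently blow away the droplets using carbon dioxide.
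4. Lay down a water-repellent border, such as nail polish. When it is set, mount the sample under about 220 µL of 50 mM sodium acetate, pH 5.0.
5. Tap at low force with a probe of roughly 0.25 N/m and 5 nm radius, since the tip can sweep sheets aside. Slow down until trace and retrace agree, and rescan to verify the edges.
6. Profile each isolated sheet several times, leaving out stacked material. Any reduction in loading to relieve crowding must apply to both ages.

Thickness should be near 0.5 nm per glucose unit, with a little extra from the label, and 8–10 nm would suggest paired sheets or longer chains. He should record phase without treating it as proof of stiffness, as it also responds to adhesion.

The revised note can compare only mica-bound, dried and rehydrated particles. The basis for preferring mica is narrow and qualitative, and drying has unknown effects, so stability in suspension would remain an inference.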